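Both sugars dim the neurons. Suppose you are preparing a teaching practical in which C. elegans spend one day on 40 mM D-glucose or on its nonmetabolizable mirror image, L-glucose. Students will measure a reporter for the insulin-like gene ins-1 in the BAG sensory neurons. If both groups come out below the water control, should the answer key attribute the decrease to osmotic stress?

Most people would first subtract the L-glucose decrease as osmotic background and see what remains. That discards a nonosmotic response. A day of 40 mM L-glucose or D-glucose reduces the ins-1 signal in worm BAG neurons, but equally concentrated sorbitol does not.

Set up water, D-glucose, L-glucose and sorbitol plates side by side, spreading 400 µL of water or 1 M stock per 10 mL plate. Expose mid-fourth-stage larvae for 24 hours at 20°C. Use confidence intervals to compare each glucose with both water and sorbitol, rather than relying on sorbitol's failure to reach significance. If L-glucose separates from both, it cannot be counted as background. If sorbitol gives no clear answer, start by trying a chemically unrelated solute.

A student might ask, "Does anyone know why a sugar they can't even burn would do that?" The cause is still an open question. Both glucoses might attach chemically to proteins, which is called glycation, or D-glucose might act through metabolism while L-glucose alters feeding or sugar transport. Either way, put sorbitol in the practical and judge osmolarity against it.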